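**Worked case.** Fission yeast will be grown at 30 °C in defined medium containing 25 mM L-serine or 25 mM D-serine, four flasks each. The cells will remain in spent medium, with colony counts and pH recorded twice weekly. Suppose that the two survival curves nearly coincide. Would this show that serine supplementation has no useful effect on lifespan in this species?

Every group here receives an intervention, and none shows what happens when nothing is done. When a reference treatment moves the outcome in the direction being sought, it leaves less difference to detect. In mouse memory experiments, the light used to control neurons can erase preference for a new maze arm even in controls lacking the light-sensitive protein, probably by distracting them. Matching groups then say nothing about memory.

The D-serine flasks are in the position of those illuminated controls. Overlapping curves could mean that both supplements help, and a real benefit would be written off.

There is specific reason for suspicion. In budding yeast, D-serine leaves lifespan alone at 5 mM but lengthens it at 10–30 mM, though less than L-serine. It does so without replacing the nutrient or, at 10 mM, altering pH. The mechanism is unknown, and fission yeast may differ. Conclude only that no stereospecific advantage was detected at 25 mM. Then compare both isomers at matched doses from 5 to 30 mM with untreated flasks and an osmolarity-matched control. Accept D-serine as inert only at doses where its survival matches both references within narrow confidence intervals.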